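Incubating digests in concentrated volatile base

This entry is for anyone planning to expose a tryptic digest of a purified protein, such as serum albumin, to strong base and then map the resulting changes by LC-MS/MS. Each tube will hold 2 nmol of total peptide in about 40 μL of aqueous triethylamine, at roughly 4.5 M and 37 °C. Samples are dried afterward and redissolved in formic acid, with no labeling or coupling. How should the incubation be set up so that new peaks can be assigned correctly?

Do not treat the base as inert. At this concentration, trace acetaldehyde in triethylamine condenses with peptides and adds 26.016 Da. The adduct survives drying and acidic LC-MS and is easily misassigned.

1. Split the digest between triethylamine and a non-amine base at the same pH. This control separates effects of the reagent from effects of alkalinity. Include it even with new or distilled amine, since both give adducts. A clean proton NMR spectrum is no substitute, because it can miss aldehyde that headspace GC-MS detects.
2. Incubate both, desalt as needed, and search for +26.016 Da on N-termini and lysines. A routine search overlooks this shift. If both samples show it, look for another aldehyde source.
3. Carry on if the adduct is absent or negligible. Otherwise, mix 12 μmol n-propylamine (about 1 μL) with 179 μmol triethylamine (about 25 μL) and enough water for about 40 μL, working in a fume hood. The primary amine scavenges the aldehyde.
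4. Leave the mixture for 20 minutes at room temperature, so that scavenging takes place before any peptide is present.
5. Add 2 nmol peptide, then incubate, dry and repeat the search. This dose leaves no detectable adduct on angiotensin II. The chemistry should carry over to a digest, but only your spectra can show that the dose is sufficient.
6. Keep these samples out of amine-reactive labeling and coupling, because the scavenger is in roughly 6,000-fold excess over peptide. For such work, try a non-amine base and confirm that the adduct is gone.
7. Recheck when the bottle changes or ages, since the aldehyde level may differ. Check substitutes too. Tripropylamine adds 40.031 Da, and on thinner evidence trimethylamine adds 12 Da, probably from formaldehyde.

Begin assigning new peaks to the base treatment only after confirming that the adduct is gone or negligible.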